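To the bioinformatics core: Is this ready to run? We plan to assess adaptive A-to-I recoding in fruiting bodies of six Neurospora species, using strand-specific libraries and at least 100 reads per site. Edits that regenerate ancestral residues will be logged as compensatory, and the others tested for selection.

Your depth is adequate for recognising strong editing, so coverage isn't our concern. The logging step, though, settles a question of function by descent alone, and a trait expected under both hypotheses cannot choose between them. Useful editing also needs a tolerable edited residue, so we suspect that you could write off beneficial sites.

Please revise before running. An ancestral G demonstrates former tolerance only, so retain those sites and test whether G returns as often as compensation requires.

For each path, identify ancestral editing without the tested descendant. Count recoding and synonymous sites above 10% (N, S) and below 5% (Nw, Sw). Taking weak sites to prefer A, and stronger unwanted editing to be purged no less efficiently, worthless editability implies that at least N − S × Nw/Sw prefer G. Simulate these at the background synonymous A-to-G rate and the others at the nonsynonymous rate, then look for an observed shortfall.

Replacement rates remain disputed in cephalopods, and fungi may differ. Please include runs that change species sampling alone and the ancestral editing rule alone.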